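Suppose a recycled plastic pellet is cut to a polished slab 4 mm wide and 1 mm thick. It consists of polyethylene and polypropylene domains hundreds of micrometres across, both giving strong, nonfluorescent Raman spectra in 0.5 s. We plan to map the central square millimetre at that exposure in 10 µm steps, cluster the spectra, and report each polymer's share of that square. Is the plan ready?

Fluorescence often troubles recycled plastic, but this specimen is free of it. The plan does resemble a risky practice, measuring area by counting rapidly identified pixels. Where signal dies away at an object's edge, pixels go unassigned. Fragments on filters can thus be undercounted and undersized, which is why optical outlines and longer central spectra are preferred for them. Labs' results vary, so such maps need checking.

That loss requires weak spectra. Here every point lies on thick, flat polymer, far from the slab's edge. At a domain boundary, one strong spectrum gives way to another, with no fade into background. The plan can run as written: map the square, cluster, identify the clusters, and divide each polymer's pixel count by the total.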